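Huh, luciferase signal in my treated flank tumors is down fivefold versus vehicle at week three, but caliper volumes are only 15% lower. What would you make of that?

My best bet is that treatment has reduced viable tumor more than the calipers show, since they also count necrosis, stroma and fluid. I wouldn't call it fivefold killing yet, though. These are the possibilities, likeliest first.

1. The treated tumors contain fewer living cells. Measure viable area blind on whole H&E cross sections, supported by Ki-67 and cleaved caspase-3, since picking intact fields hides cell loss. To separate cancer from stroma, stain for pan-keratin (or a human-specific marker for keratin-negative human lines) and score only intact cells outside necrosis.

2. Luciferin or oxygen delivery has fallen, especially if the drug affects vessels. Give fresh luciferin at 150 mg/kg intraperitoneally, image every few minutes for 40 minutes, and compare each mouse's peak flux in unsaturated images. A narrowing gap points to delayed delivery, and CD31 staining helps assess vessel loss.

3. The drug suppresses the reporter or its promoter. Treat cultured cells for one hour and 24 hours, then measure light per viable cell, using cell counts rather than an ATP assay. If it falls, rely on histology.

I'd run the imaging time course first on three or four mice per arm, just before their next dose. Check individual values too, since a missed luciferin injection or one very bright control can distort the means.

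If your endpoints allow, keep measuring for another week or two, though volumes can stay close despite real cell loss. At takedown, weigh each tumor, cut it in two, drain any fluid and reweigh, then fix half and freeze half. Weight also includes dead tissue and stroma, so estimate burden as drained weight times the viable cancer fraction of the sections.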